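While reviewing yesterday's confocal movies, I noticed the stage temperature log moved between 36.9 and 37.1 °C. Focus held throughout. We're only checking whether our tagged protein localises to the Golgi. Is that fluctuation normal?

Yes, that's completely normal. A swing of 0.1 °C either side of 37 °C is just the controller cycling, and it is good stability for a heated stage. It won't affect whether your protein localises to the Golgi, and since focus held, you can use the movies as they are and carry on with the same settings.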